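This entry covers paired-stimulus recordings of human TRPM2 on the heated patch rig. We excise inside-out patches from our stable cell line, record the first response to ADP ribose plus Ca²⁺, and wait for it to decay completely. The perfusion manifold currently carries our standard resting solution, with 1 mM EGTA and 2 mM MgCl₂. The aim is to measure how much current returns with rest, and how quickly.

1. Replace the resting solution with 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA (pH 7.1, NaOH). Inactivated human channels appear to trap even the roughly 1 nM Ca²⁺ left by EGTA, and so look permanently lost. CDTA brings this to a calculated low picomolar level.

2. Keep MgCl₂ and ADP ribose out of this line. Magnesium competes for the chelator, and ADP ribose stabilizes Ca²⁺-bound inactivated channels.

3. Supplement all baths with 10 µM dioctanoyl-PIP₂ to maintain the lipid and 200 µM AMP to suppress TRPM4-like currents. Put 1 mM EGTA in the pipette to buffer external Ca²⁺.

4. After inactivation, sample rests from ten seconds to several minutes with a few rapid 1–2 s pulses, because each pulse depletes the recovered pool.

5. Fit normalized peaks against summed rest time, excluding pulses. Record both time constant and plateau, because recovery is partial.

6. Run matched EGTA and then CDTA rests on one patch, because the evidence remains qualitative. Recovery only in CDTA supports trapping, although removal of structural metals remains possible.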